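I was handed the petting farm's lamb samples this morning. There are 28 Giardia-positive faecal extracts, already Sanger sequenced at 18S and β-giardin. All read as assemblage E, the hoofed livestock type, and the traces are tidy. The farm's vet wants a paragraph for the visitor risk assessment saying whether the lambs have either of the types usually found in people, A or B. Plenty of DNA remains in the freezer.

I can say that E is present. Excluding anything else takes more work, because primers can amplify one assemblage from a mixture and leave no visible trace of another. In pets, these two assays often both miss B. That evidence is limited and may not transfer to lambs or our primers, so I need my own check.

I'll mix known A and B DNA separately into E at several ratios and see which assays recover them. Then I'll run glutamate dehydrogenase on all 28 extracts, adding assemblage-specific PCRs if the mixtures expose a gap.

A reliable A or B at any locus makes that lamb positive. Two E results cannot outvote it, although I'll repeat it to check for contamination. I'll write "none detected" only where assays capable of revealing both have worked. If the assay covering B fails, the lamb stays undetermined.

For today, the vet gets "E confirmed, A and B status undetermined". The final paragraph will give a minimum carrier count and the number unresolved, noting that carriage does not prove transmission to visitors.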